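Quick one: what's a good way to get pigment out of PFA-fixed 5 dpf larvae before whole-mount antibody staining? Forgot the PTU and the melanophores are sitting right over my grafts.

Bleach them in 3% hydrogen peroxide with 0.5% KOH, made fresh in water. For 10 ml, mix 1 ml of 30% peroxide, 0.5 ml of 10% KOH and 8.5 ml of water.

- Wash out the fixative with PBS containing 0.1% Tween-20, or rehydrate stepwise if the larvae are in methanol.
- Add 1 to 2 ml of the mix per well and leave at room temperature under a bright lamp. Use an open dish or uncapped tubes, because the oxygen released pops lids.
- Check every five to ten minutes. At 5 dpf, expect roughly 20 to 45 minutes. Stop as soon as the melanophores over the graft have cleared, even if the eyes are still tan, since overbleaching damages tissue and epitopes.
- Wash three or four times for five minutes in PBS-Tween, then permeabilise and block as usual.

The main catch is your graft label. Peroxide can destroy GFP and mCherry fluorescence and fade dyes such as CM-DiI, so plan to detect the cells with anti-GFP, anti-mCherry or, for human grafts, a human-specific nuclear or mitochondrial antibody. Always bleach before adding antibodies.

Some epitopes also suffer, so try three or four spare larvae alongside unbleached ones before committing the batch. If staining weakens or the larvae turn fragile, drop to 1% peroxide and watch for the earliest usable clearing, or use 3% peroxide in PBS without KOH, which is gentler but can take hours. If the antigen won't tolerate either, mount unbleached larvae in low-melt agarose at an angle that avoids the pigment, or cryosection them.

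A little Tween in the bleach, about 0.1%, helps stop larvae clinging to bubbles and floating out of the solution.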